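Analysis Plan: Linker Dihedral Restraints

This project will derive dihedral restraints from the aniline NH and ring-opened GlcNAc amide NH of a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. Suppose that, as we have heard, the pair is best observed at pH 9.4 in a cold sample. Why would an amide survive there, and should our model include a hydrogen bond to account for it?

At 5 °C, pH 9.4 is indeed the optimum for this pair, despite what typical amide exchange rates predict. Its cause remains unresolved. Neither unusual resistance of the amide to base nor a role for hydrogen bonding has been demonstrated, so the optimum cannot justify a hydrogen-bond restraint. The measurement does not depend on an explanation. We will take both protons' couplings from 1D spectra at pH 9.4 and 5 °C, require matching nonexchangeable shifts before adding pH 6 data, and fit the linker with no hydrogen bond imposed.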